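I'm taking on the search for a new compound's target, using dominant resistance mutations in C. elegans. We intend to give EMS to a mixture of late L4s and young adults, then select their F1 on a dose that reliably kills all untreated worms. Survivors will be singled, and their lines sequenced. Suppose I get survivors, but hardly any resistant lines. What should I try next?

Leaky selection would be everyone's first guess, but this dose leaves no ordinary worm alive. What catches my eye is that we damage DNA just before one generation ends, and test the very next one. Damage and mutation are separate events, with an unpredictable number of replications between them. When that interval runs past fertilisation, the tissue that passes a test can differ from the tissue that makes the offspring.

Here the test is surviving the compound. My survivors would probably be mosaics, protected by mutant body cells but with nothing to hand on. Scaling up would mostly buy more of them, and I might wrongly decide that heritable resistance is out of reach. The case against the adults is clear, while that against L4s is milder and less certain.

The thing to change, preferably before the first attempt, is the parents' age. I should treat L2 larvae, so that mutations can become fixed as their germlines expand. That means bleaching, hatching overnight without food, and feeding for 16–24 hours at 20°C before the EMS. Having so few germ cells sounds like a recipe for floods of identical siblings, but even treated L1s usually give clones of five or fewer.

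I'll split the parents among many plates, select throughout the brood, and single several survivors per positive plate in case some are sterile. Each plate counts as one line at most. After retesting every candidate's F2 on the compound, I'll judge the change by independent resistant lines per treated parent.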